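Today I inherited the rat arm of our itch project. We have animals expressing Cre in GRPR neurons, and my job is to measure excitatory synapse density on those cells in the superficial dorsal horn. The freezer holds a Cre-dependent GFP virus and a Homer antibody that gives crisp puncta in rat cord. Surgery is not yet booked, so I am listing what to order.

The essential purchase is a Cre-dependent PSD95-tagRFP virus. In mice, Homer barely marks many excitatory synapses on this cell type, so counts come out low. I do not know whether rats share the problem. Crisp staining nearby cannot tell me, and neither can normal Homer1 mRNA, because mice have both.

I will inject the tag together with GFP and fix after about 18 days, piloting doses and coordinates because the established ones are for mice. Using a 63×/1.4 objective, I will count tagRFP puncta per length of doubly labelled dendrite, including shafts and spines. Most spines should contain one.

Some sections will also get Homer. Dividing Homer-negative tagged puncta by all tagged puncta will estimate what the antibody misses in rats. I would rely on Homer alone only if these cells' own spines consistently stained clearly.

The tag is not proven to find every synapse and could itself alter their number. I will budget for GFP-only animals to compare spine density, and for glutamatergic bouton markers to verify contacts.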